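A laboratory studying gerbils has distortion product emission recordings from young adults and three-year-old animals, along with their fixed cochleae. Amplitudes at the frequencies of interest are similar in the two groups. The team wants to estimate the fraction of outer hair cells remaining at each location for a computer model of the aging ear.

Most people would start with the old-to-young amplitude ratio. However, amplitude depends on cell number, each survivor's contribution and possibly activity farther toward the base. One measurement cannot separate these unknowns, so number must be measured independently. Count labeled outer hair cells from apex to base and divide by the length examined. Young gerbils supply the starting density, giving percent survival = 100 × old density / mean young density at each place. In mice, steady emissions can conceal apical losses exceeding half. That magnitude may not transfer to gerbils, which these counts will test.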